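A drug analyst who recovers nearly all the radioactivity from plasma naturally assumes that every metabolite survived extraction. A fragile one can nevertheless disappear during a long workup, probably by becoming another labelled compound. The total is preserved while the composition changes.

A histologist may likewise trust a warm, weeks-long Golgi-Cox soak to reveal the neurons in thawed human brain. The unfixed tissue digests itself, probably ahead of the advancing stain, and far fewer cells appear than on ice. Neither sample stands still during handling.

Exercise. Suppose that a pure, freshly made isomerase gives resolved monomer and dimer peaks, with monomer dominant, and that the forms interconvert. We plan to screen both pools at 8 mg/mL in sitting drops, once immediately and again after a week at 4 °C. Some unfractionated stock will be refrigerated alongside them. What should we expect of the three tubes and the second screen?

Solution. The week corresponds to the extraction or the soak, and each pool's starting species to the thing being lost. Both pools should become mixtures without losing any protein. An early hit may therefore fail to repeat and be dismissed as a fluke. Unlike the brain tissue, this material may not be adequately protected by chilling.

The stock may change usefully, as a minor dimer can overtake the monomer in about three days, although this protein's rate and endpoint need measuring. Reserve a third to a half at several mg/mL, follow it daily by size exclusion, and fractionate once the ratio steadies. Set the second screen directly from those new pools, unmerged and under identical conditions, because only one may crystallize, and only when newly separated.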